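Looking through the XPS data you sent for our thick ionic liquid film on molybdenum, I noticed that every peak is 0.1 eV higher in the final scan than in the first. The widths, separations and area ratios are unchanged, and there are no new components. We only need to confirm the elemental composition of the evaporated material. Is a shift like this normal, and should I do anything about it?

Yes, that's normal, and your composition analysis is fine as it stands. A uniform 0.1 eV shift is most likely slight charging, which is common in thick ionic liquid films. Beam damage would usually show up as new components or changing area ratios, and you have neither.

Go ahead and quantify with your usual sensitivity factors, then compare the atomic ratios with the salt's formula. Agreement within about 10 percent is reasonable, and a little extra carbon or oxygen is often surface contamination.

If you quote binding energies, reference each scan to the same peak, conventionally alkyl C 1s at 285.0 eV, and state that choice. There's no need to remeasure.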